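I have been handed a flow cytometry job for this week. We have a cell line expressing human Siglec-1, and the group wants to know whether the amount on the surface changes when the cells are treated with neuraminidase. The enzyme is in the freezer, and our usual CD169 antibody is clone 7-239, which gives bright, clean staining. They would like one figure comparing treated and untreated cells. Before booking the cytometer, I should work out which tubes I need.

Antibody fluorescence counts the epitopes that the antibody can reach, and Siglec-1 can be hidden by sialic acids on its own cell. My instinct is that 7-239, with half-maximal binding around 3 nM, should push such weak ligands aside. But they are tethered densely beside the receptor, which may explain why it doesn't fully succeed. I should expect brighter 7-239 staining after the enzyme even if the cells gain no receptor.

So the thing I most need is clone 7D2. It also binds the terminal domain and blocks ligand binding, yet desialylation barely affects it. That makes it my approximate measure of abundance.

I will split one harvest, giving half 0.4 U/ml Clostridium perfringens neuraminidase for an hour at 37 °C and half buffer alone. A drop in MAL-II lectin staining will confirm digestion. I will titrate both clones on both halves, remembering that a plateau on untreated cells can leave receptors unlabeled. Each probe gets its own tube, since probes can hinder or help one another, and each half gets background controls.

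For each clone, I will subtract background from the medians and calculate R = treated / buffer. Then R(7-239) / R(7D2) is my uncalibrated unmasking index. If it stays above one across repeats while 7D2 is nearly flat, I will report better access to a similar amount of receptor. If both clones climb substantially, I will need surface biotinylation and an immunoblot.

I also want to see GM3 liposome binding rise, and to see a Siglec-1 block prevent that binding. I won't divide the liposome signal by 7-239, which would cancel part of the effect.

The evidence for this clone difference is limited to one overexpressing line, so I must measure the shift in ours. The figure will show both antibodies.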